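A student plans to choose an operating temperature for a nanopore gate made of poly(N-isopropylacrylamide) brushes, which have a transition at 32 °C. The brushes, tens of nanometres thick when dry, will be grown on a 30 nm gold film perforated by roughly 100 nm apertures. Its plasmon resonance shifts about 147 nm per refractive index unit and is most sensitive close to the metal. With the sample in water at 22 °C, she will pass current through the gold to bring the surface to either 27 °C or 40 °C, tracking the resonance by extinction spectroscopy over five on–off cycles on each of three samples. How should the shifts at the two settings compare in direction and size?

Heating changes the refractive index of the water as well as the state of the brush, and the resonance responds to both. Water's index falls by roughly 0.0001 per degree in this range. At 147 nm per refractive index unit, the 5 degree rise to 27 °C gives a blue shift of roughly 0.07 nm, and the 18 degree rise to 40 °C gives roughly 0.3 nm. To confuse the comparison, this would have to rival the polymer signal.

At 40 °C the brush is well above its transition, so it expels water and collapses onto the gold. Although the amount of polymer is unchanged, material moves from the weakly sensed outer region into the most sensitive region near the metal. The index there rises from roughly 1.36–1.38 for a swollen brush towards roughly 1.45 for a collapsed one. With a brush tens of nanometres thick when dry, the collapsed layer fills much of the sensing volume. An effective increase of several hundredths gives a red shift of roughly 5 nm, with the exact value depending on swelling and field depth. The water contribution is around an order of magnitude smaller and points the opposite way, so it can neither mimic nor hide the collapse.

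At 27 °C the brush is still below its transition and stays largely swollen. Slight early dehydration may give a small red shift, partly offset by the warmer water, leaving little net movement.

She should therefore see **little or no shift at 27 °C and a much larger red shift, of several nanometres, at 40 °C**. The shift should reverse each time the current is switched off and the brush reswells, repeating across the cycles and samples. Of the two settings, 40 °C is the one that will operate the gate.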